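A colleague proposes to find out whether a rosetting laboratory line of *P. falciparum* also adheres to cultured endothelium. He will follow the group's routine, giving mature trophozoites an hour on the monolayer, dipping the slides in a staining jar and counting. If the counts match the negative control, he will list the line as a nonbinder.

A negative result would not justify that listing. The rosetting line IT/R29 looks negative on HBEC-5i in such an assay, but binds approximately eight times as much after a night's coculture from ring stage. His line may not follow suit, and findings are mixed across labs, so he needs his own comparison.

He should set overnight unpurified rings against one-hour trophozoites, both at 5% parasitemia and 1% hematocrit in endothelial medium, unagitated, with binding and nonbinding controls. Both slides should be washed by resting face down on supports in warm, bicarbonate-free RPMI for 30 minutes. Jar washing appears to strip bound cells, though this is only an informal observation.

Why would the routine hide binding? The best guess is that rosettes keep infected cells away from receptors, while rings make contact before rosetting begins. Time, washing or medium could also be responsible.

If only the positive control binds, he should examine wash losses. He should keep the hour under these conditions if both starts bind similarly above background, and switch if rings are plainly better.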